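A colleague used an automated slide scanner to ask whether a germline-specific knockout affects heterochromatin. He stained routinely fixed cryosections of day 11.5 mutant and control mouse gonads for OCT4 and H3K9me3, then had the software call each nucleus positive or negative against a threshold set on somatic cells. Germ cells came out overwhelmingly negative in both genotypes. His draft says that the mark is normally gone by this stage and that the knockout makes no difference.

Neither conclusion follows yet. At this stage, routine fixation can make germ cells look negative although they retain H3K9me3. Somatic cells stain well regardless, so calibrating on them hides the problem. If both genotypes have been pushed down to background, a real knockout effect could be invisible however many nuclei are scanned.

He should return to spare sections of both genotypes, wash them in PBS, and post-fix for 30 minutes at 37 °C before rinsing and blocking. Using 4% paraformaldehyde is sensible, and heat retrieval is unnecessary. Adjacent sections post-fixed for ten minutes at room temperature will show how far the calls depend on preparation. That check matters because the section evidence for this treatment is thin.

He should then replace the binary calls with mean intensities, over whole nuclei and over above-background regions coinciding with dense DAPI, at constant scanner settings. Finally, he should repeat the comparison in drying-down nuclear spreads of fresh gonads, pooled by genotype. Any claim of loss needs support from both preparations.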